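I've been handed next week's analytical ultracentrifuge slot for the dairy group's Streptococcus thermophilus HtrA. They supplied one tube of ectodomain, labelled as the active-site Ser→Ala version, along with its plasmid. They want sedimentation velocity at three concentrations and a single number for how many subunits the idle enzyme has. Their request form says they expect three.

The centrifuge will faithfully describe whatever I load, so the choice of sample matters most. Replacing the catalytic serine can make an otherwise monomeric HtrA purify largely as a hexamer. That is established for just one enzyme, but no fit to this tube can tell me whether it applies here.

I could unfold and refold the stock to shed captured host peptides. However, the substitution may alter the protein itself, as far away as the PDZ domain, and it would still be there afterwards.

So I'll revert the plasmid, changing nothing else, and purify both proteins natively. I shouldn't assume that the active one will eat itself. I'll check that it cuts β-casein, then run gels before and after the spin to see that it stays whole. Both go into the rotor without substrate, in one buffer, at 10, 50 and 200 µM.

The number I send back will come from the wild type, and one subunit would be perfectly believable for a Gram-positive ectodomain. If I can't keep it intact, I'll mark the answer provisional.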